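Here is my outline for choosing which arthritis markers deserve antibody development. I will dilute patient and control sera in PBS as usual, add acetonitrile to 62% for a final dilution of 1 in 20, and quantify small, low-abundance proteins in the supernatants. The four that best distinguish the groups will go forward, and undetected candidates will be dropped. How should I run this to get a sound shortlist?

Replace the PBS with water and begin at 60% acetonitrile. In twentyfold-diluted human serum, water lets most abundant protein precipitate while small markers mostly remain soluble. PBS brings the markers down at lower solvent levels, so you could drop your best candidate because it was in the pellet. Before ranking anything, spike serum with the intact candidates, process it with water and PBS side by side, and track each candidate and albumin through both fractions. Reject an undetected candidate only after showing that your preparation recovers it.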